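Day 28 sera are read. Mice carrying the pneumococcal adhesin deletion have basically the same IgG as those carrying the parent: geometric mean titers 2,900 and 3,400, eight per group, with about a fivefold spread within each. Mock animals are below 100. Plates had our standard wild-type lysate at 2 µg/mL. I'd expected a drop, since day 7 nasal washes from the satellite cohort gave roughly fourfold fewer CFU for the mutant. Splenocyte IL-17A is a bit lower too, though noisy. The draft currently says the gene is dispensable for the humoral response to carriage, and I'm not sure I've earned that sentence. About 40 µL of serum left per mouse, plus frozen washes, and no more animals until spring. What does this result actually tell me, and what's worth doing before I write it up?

Your result shows that the mutant still induces strong serum IgG to your standard lysate. That is narrower than "dispensable". If that lysate is broth grown, it could hide a drop, because colonizing pneumococci form biofilms and induce antibodies to proteins that broth cultures underrepresent. You could also miss a difference approaching twofold with eight per group and that spread, so report the titer ratio (0.85) with its confidence interval, calculated from log titers.

The lower CFU is no contradiction, since both strains may have supplied enough antigen. A lysate also sums many antibodies, hiding the loss of any one specificity. The noisy IL-17A supports no conclusion.

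I would spend the serum in this order:

- Titrate all sera, including mocks, on wild-type biofilm and broth lysates, identically lysed and coated at 2 µg/mL. Starting at 1:100, duplicates need about 3 µL per antigen. Grow biofilms undisturbed on polystyrene for 24 hours in Todd-Hewitt with 0.5% yeast extract, wash gently and harvest the adherent layer. Check with crystal violet first, and include a strong biofilm former if your parent is poor. A drop is not guaranteed, and could reflect lower carriage.
- Run a whole-cell ELISA on parent and mutant, which emphasizes surface antigens. Preabsorb with cell wall polysaccharide, around 10 µg/mL, to reduce the shared signal.
- If you can get recombinant adhesin, coat at 1 to 2 µg/mL. A response confined to the parent group would show that it is immunogenic during carriage. Immunoblots of parent and mutant lysates with pooled sera are a less sensitive fallback.

Try IgA in the washes, neat or 1:2, although a day 7 negative would mean little. Measure anticapsular IgG or subclasses only if your draft makes claims about them. Aliquot the sera at the next thaw and reserve 15 µL each.

If the groups match on both lysates, write: "Despite approximately fourfold lower nasal CFU at day 7 in a separate cohort, the mutant elicited day 28 serum IgG titers against wild-type biofilm and planktonic lysates that did not differ detectably from those elicited by the parent." A carriage time course and a properly powered IL-17A comparison can wait until spring.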